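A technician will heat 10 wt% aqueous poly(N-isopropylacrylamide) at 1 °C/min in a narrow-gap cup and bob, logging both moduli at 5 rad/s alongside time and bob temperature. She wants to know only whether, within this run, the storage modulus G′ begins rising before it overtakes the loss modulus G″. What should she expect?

Model answer: Temperature is being sensed away from a warming sample, so unequal delays can mislabel events. Fast cup-and-bob ramps can give low transition temperatures, perhaps because the sensor warms last. Evidence across laboratories is mixed, and anyone quoting a temperature should check it against progressively slower ramps until it settles. To mislead her, however, the offset would have to enter her answer. She wants only a sequence in time, which no thermometer error can reverse.

She should proceed as planned and expect the upturn first. The solution starts with G′ well below G″, and early association can raise G′ in a pre-gel state, before gelation or clouding. Any crossover follows later.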